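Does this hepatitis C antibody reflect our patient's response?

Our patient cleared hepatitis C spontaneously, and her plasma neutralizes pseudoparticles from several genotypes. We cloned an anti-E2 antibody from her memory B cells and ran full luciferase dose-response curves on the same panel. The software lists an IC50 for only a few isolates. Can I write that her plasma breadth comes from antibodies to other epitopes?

Not until you know why those values are missing. An inactive antibody and one that saturates at one-third inhibition both lack an IC50, yet the second may target exactly what the plasma targets.

Refit with an adjustable ceiling: inhibition = T/[1 + (m/c)^h], for concentration c, ceiling T, midpoint m and slope h. When several ceilings sit around 50% or lower, switch all isolates to absolute IC20, which is m × [20/(T − 20)]^(1/h). Count isolates with T above 20 and a repeatable, dose-dependent rise to 20% at concentrations you actually tested.

Run irrelevant and weakly neutralizing antibodies identically. The former should never score and the latter shouldn't become broad. Lift the cutoff if their noise reaches it.

Now look for shared positives and a strongly negative Spearman correlation between IC20 and plasma ID50, with resistant isolates tied as weakest. That would support a common specificity, although a low-ceiling antibody can't supply the plasma titer itself.

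This approach rests on limited HIV-1 evidence, so check that established E2 mutants resistant to your antibody also lose plasma sensitivity.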